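A microbiologist sorting gut bacteria with a sugar-binding protein would naturally treat a species found only after sorting as junk. However, sorting can enrich cells that were too rare to detect beforehand. Deleting those species removes real binders, particularly the scarce ones.

A plant genome analyst might be equally quick to delete a short regulatory reading frame that is attached to the main coding sequence in distant species. It looks like a mislabeled protein fragment, yet authentic regulators also have attached splice variants. Both habits eliminate a particular kind of true case before anyone tests it.

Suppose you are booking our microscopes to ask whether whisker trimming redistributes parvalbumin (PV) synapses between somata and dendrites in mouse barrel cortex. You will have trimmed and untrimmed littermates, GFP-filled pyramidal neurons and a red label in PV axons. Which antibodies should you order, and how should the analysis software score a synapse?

The software will apply your definition without exceptions, so ask which real synapses would fail it. With the usual marker, gephyrin, the equivalents of those scarce binders and spliced regulators are concentrated on the soma. Expect it to miss a fifth to a third of PV synapses there, and around a tenth on dendrites. Your baseline distribution would lean toward dendrites. If trimming alters gephyrin content, which would need checking, that could also masquerade as redistribution.

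We recommend ordering antibodies to VGAT and GABA-A receptor α1. Score VGAT-positive PV contacts that face a receptor punctum on the cell in 3D, starting with a gap of at most 0.15 µm. Never reject one for lacking gephyrin. Validate α1 on an independently identified subset, ideally by electron microscopy, measuring false negatives for each compartment in both groups. Then subtract the chance appositions estimated by shifting the receptor channel, and divide each count by the matching detection rate.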